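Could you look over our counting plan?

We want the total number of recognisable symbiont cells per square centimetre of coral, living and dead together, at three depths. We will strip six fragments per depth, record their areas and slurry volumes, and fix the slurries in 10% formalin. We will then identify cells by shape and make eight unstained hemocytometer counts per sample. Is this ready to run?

Counting by shape after a lethal treatment can overlook information that outlasts it, much as a protein complex locked around RNA remains detectable after a detergent expected to remove it. Here, symbionts fixed alive reportedly still keep out trypan blue, while those already dead stain, so shape alone would be a poor way to estimate viability.

That matters only if you need to divide the count into living and dead. Your total includes both, and sorting them would leave it unchanged. Go ahead unstained. Correct for the fixative dilution, scale to slurry volume and fragment area, and treat fragments as your replicates.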